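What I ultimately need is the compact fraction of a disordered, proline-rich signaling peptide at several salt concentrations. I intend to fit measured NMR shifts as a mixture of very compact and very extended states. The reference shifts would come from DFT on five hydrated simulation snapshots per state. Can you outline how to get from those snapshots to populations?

Secure the reference shifts first. For two states in fast exchange, the compact fraction is (δobserved − δextended)/(δcompact − δextended), so a poorly resolved denominator ruins the estimate. With five snapshots, explicit waters eliminate most of the separation between states, even though amide proton values improve.

Generate references with UCBShift-X, which resolves states better than DFT at little cost. Consider nuclei of every type, admitting only those whose means lie more than 3.29 pooled standard deviations apart.

If too few qualify, extend coverage with DFT in COSMO alone (dielectric 78.4). The evidence from different labs is mixed, so first compare matching snapshots with and without a 4 Å water shell at several residues fixed in advance. Retain the shell where useful separation persists. Where it disappears, average independent water arrangements around each unchanged peptide snapshot to convergence, and admit the nucleus only if separation is restored.

Exclude continuum-only amide protons, whose low values would bias the fractions. Then put calculated and measured shifts on the same reference scale and fit the remaining nuclei together.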